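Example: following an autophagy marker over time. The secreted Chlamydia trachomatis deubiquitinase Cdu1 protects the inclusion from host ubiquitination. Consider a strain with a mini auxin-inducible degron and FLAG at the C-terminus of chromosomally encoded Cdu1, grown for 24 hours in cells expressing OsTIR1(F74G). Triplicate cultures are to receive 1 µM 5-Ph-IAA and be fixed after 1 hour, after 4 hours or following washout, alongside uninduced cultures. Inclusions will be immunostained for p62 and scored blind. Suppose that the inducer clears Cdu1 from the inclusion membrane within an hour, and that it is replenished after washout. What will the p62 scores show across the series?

Your comparison depends on the uninduced inclusions being protected to begin with, so I would first consider the tag. If it disabled Cdu1, p62 would already be high and depletion would add little. Using the same strain throughout would not cancel that error, because it would remove the range in which you could see a response. However, the tag would have to abolish most of the protective activity. Cdu1 is anchored near its N-terminus with its catalytic domain facing the cytosol, so a modest C-terminal addition is likely to be tolerated, and OsTIR1(F74G) causes little degradation without inducer. A partial defect would raise the baseline without erasing the trend. Staining the untagged parent alongside would show any such offset.

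The induced cultures also differ in having a ubiquitin ligase recruited to the inclusion, and p62 binds ubiquitin. Ubiquitinated Cdu1 could therefore contribute some early signal. To explain the whole series, though, it would have to persist, whereas you stipulate that it is cleared within an hour. Signal that remains or grows at four hours is much better explained by loss of protection of other inclusion proteins. The few hours of difference in inclusion age should matter little beside this, particularly with uninduced cultures fixed in parallel.

I expect p62-positive inclusions to be uncommon without inducer, to begin increasing at about one hour, and to be clearly more frequent at four hours. The one-hour rise may be modest, since ubiquitin must accumulate before p62 follows. After washout, scores should fall towards baseline as Cdu1 returns, lagging its reappearance, so a short washout may give only partial reversal. That pattern would indicate that Cdu1 is needed continuously to keep p62 off the inclusion, although it would not by itself show that inclusions are being destroyed by autophagy.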